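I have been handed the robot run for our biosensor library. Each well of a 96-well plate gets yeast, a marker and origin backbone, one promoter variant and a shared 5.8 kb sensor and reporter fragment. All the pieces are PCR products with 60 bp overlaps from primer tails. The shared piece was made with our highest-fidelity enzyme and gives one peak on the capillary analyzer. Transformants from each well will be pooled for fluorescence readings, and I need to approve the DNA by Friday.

Most people would check the peak, normalize concentrations and start the robot. But one overlap is about 1% of my long fragment, which is within the instrument's sizing error. If the ends are incomplete, yeast can still circularize the backbone, probably by end joining, and my pools will fill with cells that have no sensor. That could cost me far more than occasional point mutations. With no clone picking to rescue me, I need to examine the ends first.

I will order primers of about 20 nucleotides against the outermost bases of each overlap. I must keep the tailed primers out of this, since they would supply the very sequence I am looking for.

Next I will purify and dilute each fragment and use it as template. I will add a no-template well, with our sequenced prototype plasmid as the positive control. If the prototype amplifies and a fragment does not, I suspect its ends. If neither amplifies, my test needs work. A band tells me only that some molecules are complete.

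Any failure gets remade from the original template with a different polymerase, probably PrimeSTAR GXL, and tested again. This is the decision that matters most, and I will give up some fidelity for it. I would try it before padding primers or splitting the fragment. Pieces that pass can stay as they are.

Then I will transform a few wells with about 50 fmol of each verified piece and plate them. I will score correct colonies over total colonies and run PCR across every junction in the bad ones. Some background is expected, but repeated loss of both junctions around one piece tells me which to remake. Anything we reuse gets sequenced.

The evidence behind this is slim, and truncation is an inference. If I change enzyme, I will run both batches in that pilot before committing the plate.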